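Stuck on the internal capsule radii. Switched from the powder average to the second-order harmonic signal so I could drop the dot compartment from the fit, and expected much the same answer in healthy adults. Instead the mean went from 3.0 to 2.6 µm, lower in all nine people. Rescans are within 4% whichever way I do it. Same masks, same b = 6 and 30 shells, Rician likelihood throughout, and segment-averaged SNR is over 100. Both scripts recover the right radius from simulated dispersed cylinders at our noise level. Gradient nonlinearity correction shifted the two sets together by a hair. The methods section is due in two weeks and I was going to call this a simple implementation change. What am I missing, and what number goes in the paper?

Report both as effective MR radii, and call this a change of estimator. They must agree if your model holds, so the gap suggests signal your cylinder-only simulations miss.

1. Thick, dispersed glial processes are a plausible but unproven source. The second-order signal cancels dots and somas, but real processes aren't perfectly isotropic and can inflate both radii, usually the powder one more. So even 2.6 may not be purely axonal. Add realistic glia to your simulations.
2. An overestimated dot would inflate the powder radius. Two shells cannot determine amplitude, radius and dot independently. Fix it at values from 0 to 2% and see whether the gap closes.
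3. The harmonic estimate depends more on assumed axial diffusivity. Sweep 1.7 to 2.6 µm²/ms, though that alone is unlikely to close the gap.

If possible, rescan two people with intermediate shells to constrain the dot. If the gap remains unexplained, report it as model dependence, since repeatability doesn't establish accuracy.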